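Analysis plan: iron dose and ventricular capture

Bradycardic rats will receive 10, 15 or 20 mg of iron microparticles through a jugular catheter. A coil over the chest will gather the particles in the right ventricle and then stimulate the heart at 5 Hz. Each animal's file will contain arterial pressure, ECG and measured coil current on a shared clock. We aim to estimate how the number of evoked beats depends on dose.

Doses will be compared only in runs where the field vanishes for most of every cycle. Residual current or brief gaps improve retention but suppress capture, so they could make every dose look ineffective. Repeated stimulation seems to require that particles come loose and hit the wall afresh.

Collection will use a constant field of about 0.2 T and 42 T/m, continuing 45 seconds beyond injection. Pacing will use square pulses at double the collection current, with 40 ms on and 160 ms at zero. A valid run requires a low-coercivity core and a recorded current that reaches zero within about 20 ms of switch-off.

The outcome will be the number of pulse-synchronized pressure beats in each animal's first run, summarized by dose. The ECG will not be scored because of coil artifact. Fading within about twenty seconds is expected and will not justify raising the baseline.

Invalid runs without capture will be repeated with corrected pulses and no further iron, and reported separately. Recovery will identify a waveform failure. Our timings are starting values with sparse support.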